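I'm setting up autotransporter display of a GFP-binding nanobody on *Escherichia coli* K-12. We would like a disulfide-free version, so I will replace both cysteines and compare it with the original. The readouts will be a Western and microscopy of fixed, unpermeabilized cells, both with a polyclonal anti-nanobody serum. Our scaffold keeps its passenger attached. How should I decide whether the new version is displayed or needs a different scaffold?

A quick reading of dark cells as "not displayed" could have you replacing a scaffold that works. Staining requires both export and recognition by the serum, and your substitutions might affect either. In *Shigella flexneri*, the autotransporter IcsA is still exported when either paired cysteine becomes serine, yet at least one polyclonal stops staining fixed cells while giving a normal Western. Whether your nanobody does this is unknown, so check any variant that blots well but stains poorly.

Start with protease access. Grow both versions in the same host and resuspend the intact cells in PBS at 10^9 cells/mL. Split each suspension, give one half 20 µg/mL proteinase K, and incubate both halves at 37°C. Stop with an equal volume of SDS sample buffer and immediate heating at 100°C for 15 minutes.

Probe blots with your serum and with an antibody to a periplasmic protein that proteinase K can digest. Spend your effort here, adjusting the digestion until the original fusion's passenger is removed while the periplasmic marker persists in both strains. If the marker disappears, loss of the nanobody tells you nothing about its location.

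Next, confirm with a tag, since your passenger is not normally released. Put a triple FLAG near the passenger's C terminus, ahead of the translocator, in both constructs. Co-stain fixed, unpermeabilized cells with anti-FLAG and serum, both at 1:100. The tagged original shows whether antibodies can reach that position.

If the variant resists the protease, repeat the digest on permeabilized cells. Blame export only if it then becomes digestible and there is no evidence of export from the tag or the medium.

If it is digested like the original and stains with anti-FLAG, keep the scaffold and proceed to testing GFP binding, whatever the serum channel shows.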